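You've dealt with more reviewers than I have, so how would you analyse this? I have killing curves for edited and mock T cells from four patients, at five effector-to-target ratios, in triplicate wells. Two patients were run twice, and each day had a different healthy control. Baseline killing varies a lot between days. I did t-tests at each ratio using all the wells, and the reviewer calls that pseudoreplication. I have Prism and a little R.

The reviewer is right: wells are technical replicates, and your n is four patients. I'd reduce each curve to one number and compare edited with mock within each patient.

Average the triplicates, then calculate the area under each curve against log effector-to-target ratio. Dividing by the width of that range gives an average percent killing. Take edited minus mock within each run, which removes much of the day effect, and average the two runs for the repeated patients. Test the four differences against zero with a one-sample t-test in Prism, equivalent to a paired test, and report the mean difference with its 95% confidence interval. Avoid Wilcoxon, which cannot give a two-sided p below 0.125 with four pairs.

Show the healthy controls as a reference, but don't normalise to them, because donor and day are confounded and you'd add noise.

If the reviewer wants results at each ratio, use two-way repeated-measures ANOVA on patient means, matched on both factors, with Šídák-corrected comparisons. A mixed model in R could handle the repeat runs explicitly, but gains little with four patients.

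Plot every patient's paired curves, and tell the reviewer you've reanalysed with the patient as the unit. If significance disappears, report the effect size and consistency and soften the claim, since only more patients will substantially improve the power.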